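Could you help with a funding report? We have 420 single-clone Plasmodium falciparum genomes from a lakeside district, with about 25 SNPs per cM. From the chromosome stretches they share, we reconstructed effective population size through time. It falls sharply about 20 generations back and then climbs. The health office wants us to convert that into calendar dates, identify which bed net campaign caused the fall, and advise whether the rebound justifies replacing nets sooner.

First establish whether there is an event to date. In IBDNe, a dip near generation 20 can come partly from segments whose common ancestor lived under 1.5 generations ago, meaning those shared by immediate relatives. This happens even with accurate calls.

Since segments from g generations ago average 50/g cM, you might blame errors near 2.5 cM and raise the cutoff to 4 cM. That keeps the relatives' long segments while widening intervals or pulling older estimates down. Do this instead.

1. Call segments in your phased haploid genomes with hmmIBD, keeping a 2 cM minimum. At your marker density, other callers can miss short segments and inflate older estimates.

2. Simulate a smooth history with your sample size, recombination rate and marker density, saving the genealogies.

3. Find true segments younger than 1.5 generations. Remove them, along with called segments overlapping them in the same pair. Run IBDNe on true and called segments, before and after removal, to separate relatives from calling error. Expect a much smaller dip, though some may remain.

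4. Field segments have unknown ages, so divide each pair's total shared length by the map length to find relatives. Prune at several thresholds and rerun. Reach the sibling range of a quarter to a half, which clone removal misses.

5. Calibrate those thresholds in your simulations. Pruning is an unvalidated proxy, and too much can inflate recent estimates, which could resemble a rebound.

The evidence rests on a few idealized simulations, and other labs' results are mixed, so use step 3 to check that it applies to you.

Give the health office the broad trend and label the dip a possible artifact of close relatives. A real bottleneck remains possible, but even if the dip survives pruning, crediting a campaign or changing the net schedule needs independent evidence, such as prevalence surveys.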